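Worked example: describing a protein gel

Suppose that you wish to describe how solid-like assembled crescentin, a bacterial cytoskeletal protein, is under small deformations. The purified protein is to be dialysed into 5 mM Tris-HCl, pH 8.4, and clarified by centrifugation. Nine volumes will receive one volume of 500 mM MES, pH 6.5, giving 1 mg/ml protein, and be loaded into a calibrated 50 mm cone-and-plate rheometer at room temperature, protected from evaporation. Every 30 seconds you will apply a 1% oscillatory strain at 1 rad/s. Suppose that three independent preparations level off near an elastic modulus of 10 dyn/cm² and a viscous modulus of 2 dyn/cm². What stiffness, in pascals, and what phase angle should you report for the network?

Since 1 dyn/cm² equals 0.1 Pa, the elastic modulus is 1 Pa and the viscous modulus is 0.2 Pa. The phase angle is arctan(2/10), or about 11°, where 0° is an ideal solid and 90° a liquid.

Could the polymerizing buffer be supplying that signal? It would have to store elastic energy, and 50 mM MES is a simple liquid with essentially no elasticity. Its viscosity, roughly 1 mPa·s, contributes only about 0.001 Pa of viscous modulus at 1 rad/s, a thousandth of the measured stiffness.

The reading holds. Report a soft, predominantly solid-like network with an elastic modulus of about 1 Pa and a phase angle of about 11°.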